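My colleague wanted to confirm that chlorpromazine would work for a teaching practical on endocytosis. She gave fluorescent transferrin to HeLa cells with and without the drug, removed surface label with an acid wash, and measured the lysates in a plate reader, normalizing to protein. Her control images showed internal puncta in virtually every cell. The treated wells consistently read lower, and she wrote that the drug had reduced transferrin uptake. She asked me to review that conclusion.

Her conclusion stands. Bulk inhibitor measurements become badly misleading when only a tiny minority of cells takes up the cargo, because drug-induced leakage into the remaining cells can outweigh all genuine uptake. Here virtually every control cell internalizes transferrin, so a few leaky cells would add little to the total. She should subtract the blank, divide the normalized treated signal by the control, and report the decrease with its variation between replicates. With the usual viability check, the assay is ready for the practical.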